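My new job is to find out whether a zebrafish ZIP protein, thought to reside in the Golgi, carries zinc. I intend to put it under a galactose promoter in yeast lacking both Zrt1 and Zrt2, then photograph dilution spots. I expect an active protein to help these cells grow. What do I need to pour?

I shouldn't count on better growth. Fly Catsup, an ER/Golgi ZIP, slows uptake-deficient ZHY3 yeast through excess cytosolic zinc. I need to check whether my fish protein does likewise, or I could throw away an active clone.

I'll pour three galactose/raffinose plates: plain, 20 µM TPEN to chelate zinc, and 3 mM ZnCl₂. Each gets my strain beside empty vector, as does a dextrose control. Rescue must mean that my strain itself improves, because TPEN might merely hold back the control. I'll keep a slow clone and call TPEN rescue with selective worsening by zinc consistent with transport into the cytosol.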